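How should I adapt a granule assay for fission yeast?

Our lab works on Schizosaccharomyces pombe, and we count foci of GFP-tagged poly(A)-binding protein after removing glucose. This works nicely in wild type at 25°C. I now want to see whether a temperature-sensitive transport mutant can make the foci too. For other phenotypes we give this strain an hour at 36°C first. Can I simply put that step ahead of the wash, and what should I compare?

Check what that hour does to wild type first. In budding yeast, an hour at 37°C can itself inhibit the granules that follow glucose withdrawal. This can make a mutant seem defective against a cool control, or conceal its defect against a warm control that also fails. The remedy there is about 10 minutes in prewarmed 37°C medium, with an hour at 33°C as a fallback. The evidence is slim even in that species, and the timings are not established for pombe, so you need your own calibration.

Start by finding when foci first become plentiful in unheated, starved wild type, and fix that as your scoring time. Then resuspend mid-log wild type in glucose medium prewarmed to 36°C for 10, 20, 30 or 60 minutes, keeping an unshifted sample too. Wash each into temperature-matched medium with and without glucose, and image at your chosen time. The warm starvation adds heat, so it belongs in the calibration.

For every hold, work out the percentage of starved cells with foci minus the percentage of fed cells with foci. Keep only holds where this induction stays near the unshifted level, and use the shortest that inactivates your protein. Clean fed controls alone cannot tell you that the response survived.

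Now run both strains, shifted and unshifted, fed and starved. Score blind, with 100 or more cells per sample and three independent cultures. You are looking for a genotype-by-temperature interaction in which the mutant loses much more induction.

Should wild type look feeble, reduce the time or temperature of the hold instead of waiting longer without glucose. Budding yeast granules can begin dissolving by half an hour, and late counts can overlook slow assembly.

Finally, a normal-looking mutant settles nothing until you show that transport has stopped. A semi-permissive temperature suited to your allele, or depletion without heating, would be worth piloting next.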